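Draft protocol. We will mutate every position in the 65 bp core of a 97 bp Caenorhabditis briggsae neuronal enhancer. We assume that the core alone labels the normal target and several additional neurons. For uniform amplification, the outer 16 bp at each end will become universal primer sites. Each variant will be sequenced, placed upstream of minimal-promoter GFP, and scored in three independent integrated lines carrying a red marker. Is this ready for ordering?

Comments. Failed transformation could ordinarily be mistaken for an inactive variant, but the red marker distinguishes the two.

The weak point is that evidence from taking sequence away is being used to justify putting other sequence in its place. These edits produce different joins and distances, and can have different consequences. Confidence should be lower still when the shortened piece has lost specificity, since it may reach the target through a broad activity that the complete element regulates differently.

The additional neurons are that warning, and the primer sites are a double flank substitution. In C. elegans, such a substitution can switch off all expression although the isolated core is active. Its cause is unknown and the evidence is narrow, so for C. briggsae this is a suspicion. Were it true here, the whole series could be blank, and harmless mutations would look lethal to the enhancer.

Hold the order, because a self-sufficient core is no proof that the flanks can be changed.

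1. Build the native 97 bp element, the bare core, and the unmutated core between the primer sites.
2. Add a deletion and an equal-length substitution of each 16 bp flank alone.
3. Score target and additional neurons separately, in three marked lines per construct.
4. If a substitution is silent where its deletion is active, check a second replacement sequence and intermediate native truncations.
5. Keep the present design only if it matches the native element in strength and specificity. Otherwise move the primer sites outside the full 97 bp, verify that version, and order the variants in it.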